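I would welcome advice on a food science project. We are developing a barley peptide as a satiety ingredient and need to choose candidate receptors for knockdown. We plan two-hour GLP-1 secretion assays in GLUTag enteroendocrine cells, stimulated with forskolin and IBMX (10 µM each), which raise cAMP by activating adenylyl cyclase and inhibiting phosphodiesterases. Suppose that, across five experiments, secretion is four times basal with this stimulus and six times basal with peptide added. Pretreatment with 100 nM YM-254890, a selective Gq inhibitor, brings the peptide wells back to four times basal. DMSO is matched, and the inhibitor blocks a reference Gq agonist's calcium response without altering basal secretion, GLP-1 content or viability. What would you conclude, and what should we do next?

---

My first reading is that the peptide adds two units of secretion, the inhibitor removes two, and so the peptide works through Gq. Before choosing receptors on that basis, I want to see what else could produce those numbers.

Solvent is matched, and unchanged viability and GLP-1 content argue against sick or depleted cells. The reference agonist shows that the inhibitor works. Unchanged basal secretion seems to exclude a general effect on release, but it only tells me about resting cells.

That matters because the two conditions sitting at four times basal differ in both peptide and inhibitor. I am assuming that forskolin and IBMX would still give four with Gq blocked, and nobody has measured that. Is there a real reason they might not? Raised cAMP amplifies calcium-triggered exocytosis, so background Gq activity could be negligible at rest yet important under stimulation. Strongly secreting cells also release substances such as ATP, which could feed back through Gq-coupled receptors over two hours.

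If the inhibitor lowered the forskolin and IBMX response to about 2.7, the peptide would still be raising secretion by half, exactly as it does from four to six. If it lowered it to two, the peptide would still be adding two units. Either way, the apparently complete reversal would conceal an intact peptide effect, and five repeats would not expose it.

I am confident that the peptide enhances stimulated secretion and that part of the combined response needs Gq. That the peptide's own contribution needs Gq is plausible, but too uncertain to justify knockdowns.

I would therefore run forskolin and IBMX with and without peptide, each with and without YM-254890, on the same plates, and compare the peptide's effect as both an increment and a ratio. If the stimulus alone stays near four under inhibition and the peptide adds nothing, I would shortlist Gq-coupled receptors expressed in GLUTag cells. If the peptide's effect persists above a lowered baseline, that shortlist loses its justification. Receptor selection waits for this result.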